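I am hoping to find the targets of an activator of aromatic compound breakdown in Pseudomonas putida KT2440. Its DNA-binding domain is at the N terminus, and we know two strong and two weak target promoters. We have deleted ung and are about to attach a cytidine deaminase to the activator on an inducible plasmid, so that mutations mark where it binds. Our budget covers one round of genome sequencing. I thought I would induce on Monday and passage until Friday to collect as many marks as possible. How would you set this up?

The biggest change I would make is to let a time course choose your harvest. Editing can be highest after about a day and then sink at every target, even with fresh inducer and small dilutions. The likely reason, though it is unproven, is that cells with costly mutations fall behind and take their harmless edits with them. Friday may well give you less than Tuesday.

1. Attach a highly active deaminase to the C terminus through a short linker. Placing it beside the DNA-binding domain can abolish editing, and long linkers can weaken it.
2. Start three independent cultures, along with parent, empty-vector and deaminase-only controls. Induce at an OD600 of about 1.0 and dilute fivefold into fresh inducer every 12 hours. This allows replication to fix edits while limiting competition.
3. Freeze pellets at 0, 12, 24, 36, 48 and 72 hours. Sanger sequence your four promoters and score the most edited base in each. A shared late decline does not by itself mean that the plasmid has failed.
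4. Spend your sequencing budget on the pellets from the peak. If you must skip the time course, take 24 hours and expect less afterward, though your own optimum could differ.
5. Sequence the three cultures and the controls at about 100-fold coverage. Keep C-to-T and G-to-A variants shared by all three cultures, and remove those found in any control. Distrust sites that also turn up with unrelated regulators.
6. Look for a motif within 100 bases on either side of the promoter edits, and test new targets with a binding assay such as a gel shift. Be prepared for up to about half to fail.

Do not rank affinities by editing percentage, which is only moderately reproducible and does not measure binding strength. An unedited promoter may also still be bound, since the enzyme needs accessible single-stranded DNA.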